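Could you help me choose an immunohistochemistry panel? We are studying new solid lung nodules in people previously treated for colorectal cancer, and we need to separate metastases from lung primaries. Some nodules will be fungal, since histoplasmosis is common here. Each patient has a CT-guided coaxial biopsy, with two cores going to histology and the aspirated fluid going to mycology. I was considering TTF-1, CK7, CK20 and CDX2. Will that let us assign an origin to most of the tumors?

That is a sensible panel for adenocarcinomas, but it needs tumor on the slide. When your cores miss, the only malignant cells collected may be on their way to mycology. I would change the collection first.

After fixing the cores, have the radiologist attach a 10 mL syringe to the introducer and aspirate just before withdrawal. No additional needle is needed. Keep a sterile portion for culture and put the remainder in formalin for a paraffin cell block. Agree on minimum volumes with both laboratories, as the best split is unknown.

Have every block read, even when the cores look adequate and benign. Blocks find fewer cancers than cores, but they find different ones, so using both may roughly halve your misses. Accept malignancy in either, and run your panel on whichever holds enough tumor. Pursue suspicious nodules even if a fungus grows.

The support for this is retrospective and from one center, so record what fraction of your confirmed cancers appear only in the block.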